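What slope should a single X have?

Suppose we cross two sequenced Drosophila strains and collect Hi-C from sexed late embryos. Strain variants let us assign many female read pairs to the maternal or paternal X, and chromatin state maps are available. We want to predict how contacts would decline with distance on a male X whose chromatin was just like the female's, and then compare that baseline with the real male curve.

Fly homologs pair, so the female signal has two sources:

P_paired(s) = C_paired(s) + T(s).

Here C counts contacts within a copy and T counts contacts between copies. Writing f = T/P_paired gives

log C_paired = log P_paired + log(1 − f).

Since f grows with separation s, phased cis reads decay more steeply than the total. But the baseline we need is C_alone, which equals C_paired only if a chromosome keeps its shape on losing its partner. Simulations suggest that it refolds, probably through greater flexibility, until its curve is shallower than even P_paired. Subtraction thus predicts the wrong sign, and C_alone must be modelled.

Represent each homolog as a self-avoiding, semiflexible chain of state-labelled 10 kb beads, 105 nm across. Set rigidity to 1.5 kT, same-state contact energy to −0.1 kT and density to 0.009 bp/nm³. In one condition, start the chains together and tether roughly 100% of active, 75% of Polycomb and 50% of other beads, or use pairing estimates from the hybrids. In the other, change only two things: start them apart and omit the tethers. Run a few hundred trajectories of each and count contacts within 160 nm. Fitting log P = a + b log s gives

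Δ_pairing = b_unpaired − b_paired.

For the embryos, equalize raw cis coverage by downsampling, then balance each chromosome without its first two diagonals. Fit median signal in 25 kb bins over the linear stretch, starting with 50–375 kb, and use that range for the simulations too. Then

b_baseline ≈ b_femaleX + Δ_pairing.

Compare the male slope with this baseline, referencing each sex to its autosomes and using differences among autosomes as the yardstick. Confirm across replicates and normalizations.

Finally, repeat by state. Simulated unpairing moves all states similarly, so it should show in inactive chromatin too, while activity flattens curves independently. This check matters because the pairing term comes from one model, with flexibility inferred.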